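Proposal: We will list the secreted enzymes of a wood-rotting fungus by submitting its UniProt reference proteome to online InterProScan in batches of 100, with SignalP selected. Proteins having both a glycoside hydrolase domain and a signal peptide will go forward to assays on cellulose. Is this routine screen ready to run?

Review: The screen rejects proteins on a blank field, and all its queries are already known to the server. Familiar queries may receive ready-made answers, which need not include every analysis requested. If signal peptides are left out here, secreted hydrolases will appear intracellular and never be assayed.

Around 2013, this service could omit transmembrane helices for exact UniProt matches, yet report them after a one-residue change. Licensing was blamed, and the stored results probably excluded the restricted predictors. For SignalP, and for other versions, this is only a suspicion.

Before starting, submit a known secreted UniProt protein both unchanged and with one conservative substitution away from its termini, hydrophobic segments and catalytic motifs. A signal peptide appearing only in the altered copy would confirm the problem. More simply, run SignalP and TMHMM directly on the original hydrolase sequences, and reject none for lacking a feature until its predictor has demonstrably run.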